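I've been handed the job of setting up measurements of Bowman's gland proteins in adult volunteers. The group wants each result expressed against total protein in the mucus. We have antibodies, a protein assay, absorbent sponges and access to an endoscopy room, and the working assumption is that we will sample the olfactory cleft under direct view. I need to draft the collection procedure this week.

Since I'm reporting a ratio, any protein from the wrong surface works against me. The endoscope would show where my sponge sits, but the fluid entering it would probably be mainly respiratory mucus. A generous yield wouldn't reassure me.

I'll make head-down lavage the default, since it should be about tenfold richer in the gland marker LCN15 per unit protein. Volunteers will kneel with their foreheads on the floor, receive 1 mL of 37°C saline in one nostril, hold for a minute, and stand so I can catch the outflow. Tubes will go immediately into liquid nitrogen and then to −80°C. Dividing target by total protein takes care of dilution.

I also need a ten-minute nostril sponge as my respiratory baseline. Enrichment will be the lavage's marker-to-protein ratio over the baseline's, and a poor value will send me back to check head position.

Support for this is narrow, so for targets beyond LCN15 I'll try both collectors in opposite nostrils and keep whichever enriches better. Anyone unable to kneel can have a sponge, analyzed separately.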